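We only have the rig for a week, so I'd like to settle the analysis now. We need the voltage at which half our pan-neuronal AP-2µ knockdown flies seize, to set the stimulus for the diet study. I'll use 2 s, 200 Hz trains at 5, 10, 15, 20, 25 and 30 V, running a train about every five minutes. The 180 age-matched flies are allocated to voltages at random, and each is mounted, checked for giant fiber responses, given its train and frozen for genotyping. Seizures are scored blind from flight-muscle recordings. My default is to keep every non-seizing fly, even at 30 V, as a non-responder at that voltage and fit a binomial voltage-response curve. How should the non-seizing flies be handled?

Let's see whether anything besides a high threshold could keep a fly from seizing. A train also leaves a fly refractory, so five-minute spacing would worry me if you were stepping one animal up through the voltages. But each gets a single train, so that interval is just throughput, about 15 hours for 180 flies, which fits your week.

The knockdown could impair synaptic transmission enough to silence the muscle, and a misplaced electrode would look similar. Your giant fiber check addresses both by showing that the stimulus arrives and the output pathway works. That check is itself stimulation, though a few test pulses are small beside a 400-pulse train, and every voltage group gets them. Mounting stress and rig drift are spread across voltages by randomization, while freezing comes too late to affect the recording.

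What about the flies that stay quiet at 30 V? They might seize at 35 V or never, but your fit only needs to know whether they seized at the voltage they received. Dropping them would inflate the seizing fraction and pull the estimate down, while assigning them a 30 V threshold would claim something you didn't measure.

Could the range miss the midpoint? It could, but about 30 flies per voltage gives a standard error of at most roughly nine percentage points per group, so a serious miss would be visible. If the curve never reached half, you would report that half-seizure was not reached by 30 V, with the same handling of each fly.

So keep your default. Count every non-seizing fly as a non-responder at its assigned voltage, including 30 V, fit the binomial curve, and take the voltage where it crosses 50% of flies, with its confidence interval.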